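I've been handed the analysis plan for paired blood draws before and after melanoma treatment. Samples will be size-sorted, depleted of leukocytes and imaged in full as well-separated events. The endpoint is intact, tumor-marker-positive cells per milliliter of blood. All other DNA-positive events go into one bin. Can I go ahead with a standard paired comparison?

A leftover bin makes me pause. Selecting on bulk and depleting on surface antigens spares large debris that carries none, so much of this bin may be bare nuclei. If I called it erythroblasts I'd badly overcount them, and resolving it would take concanavalin A plus lineage stains.

But its makeup can only mislead me if it enters the calculation. My numerator requires an intact cell with tumor markers, which no bare nucleus satisfies. My denominator is blood volume. Everything is imaged without overlap, so background can't crowd out a tumor cell. Relabeling the entire bin would change no patient's value.

I'll keep the panel and run the paired comparison on counts per milliliter.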